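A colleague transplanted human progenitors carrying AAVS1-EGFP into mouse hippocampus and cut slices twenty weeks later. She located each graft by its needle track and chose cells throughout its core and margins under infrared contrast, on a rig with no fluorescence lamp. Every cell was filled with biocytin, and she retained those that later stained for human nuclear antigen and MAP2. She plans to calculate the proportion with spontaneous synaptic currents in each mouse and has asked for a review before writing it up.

Her planned calculation is appropriate. Recordings from this sort of graft can mislead when green fluorescence decides which cells get patched. EGFP can be silenced during neuronal differentiation, including at AAVS1, so that way of choosing may pass over mature, well-connected neurons.

Here the cells were chosen under infrared contrast and identified by antibody staining. EGFP played no part in finding the graft, placing the pipette or accepting a recording. A neuron that had lost its fluorescence was as eligible as one that had kept it. She needs no adjustment for reporter visibility and can proceed in the ordinary way.

1. Apply the same recording quality criteria to every cell, including limits on access resistance and baseline drift. State how many were excluded and how many fills could not be recovered.

2. Detect events with one threshold over the same recording duration and at the same holding potential. Define how many events qualify a cell as receiving input before scoring the traces.

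3. For each mouse, divide the number of confirmed human neurons with input by the number of confirmed human neurons with acceptable recordings.

4. Plot those proportions with their cell counts, and give a summary with its uncertainty. Treat the mouse as the independent unit, because cells in one graft share a host and an injection.

5. Describe how cells were selected and identified, and where they lay, so that readers can see what was sampled.

She can present the result as an estimate of the proportion of grafted neurons with detectable synaptic input at twenty weeks, subject to the usual limits of slice recording. She should leave the source of that input open, since either mouse neurons or other human neurons could produce spontaneous currents. No additional experiment is needed for the question she asked, and the write-up can go ahead.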